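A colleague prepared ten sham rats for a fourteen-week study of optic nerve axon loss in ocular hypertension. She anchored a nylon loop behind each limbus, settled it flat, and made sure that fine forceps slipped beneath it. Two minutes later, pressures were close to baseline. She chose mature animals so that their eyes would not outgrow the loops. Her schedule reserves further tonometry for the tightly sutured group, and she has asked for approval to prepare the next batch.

These animals cannot yet count as normotensive controls. Loops that pass all her checks can still drive pressure up persistently by weeks three to five, and maturity offers no protection. She should tie the next batch very loosely, confirming after the final throw that the exposed thread stands visibly clear of the conjunctiva. Both batches need weekly awake tonometry at a consistent time until tissue collection, because even slack loops sometimes fail. Before collecting those readings, she should fix a criterion, such as 80% or more below 20 mmHg, then review each eye's trend and disclose every exclusion.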